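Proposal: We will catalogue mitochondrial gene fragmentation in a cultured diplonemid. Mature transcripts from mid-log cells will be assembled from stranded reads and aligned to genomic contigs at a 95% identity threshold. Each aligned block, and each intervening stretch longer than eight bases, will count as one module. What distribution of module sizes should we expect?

Review: This design treats a failure of recognition as evidence of a separate object. Whenever a target occurs in several forms and the detector responds to only one, the others get misclassified. In fly neurons, for instance, a vesicle marker can make transmitting branches appear to be purely receiving ones, probably because it misses one class of vesicle.

Your aligner will see unedited sequence and lose heavily edited sequence. Expect, therefore, an excess of tiny modules beside artificially shortened neighbours, which would exaggerate fragmentation. The size of the excess can't be predicted, because editing varies among genes and lineages.

In diplonemid mitochondria, A-to-I and C-to-U edits often crowd at module ends, so an unaligned stretch may simply belong to the module beside it. Please add a step that extends both neighbours, ungapped, into their genomic flanks, tolerating genomic A opposite cDNA G and genomic C opposite cDNA T. Merge stretches that fit into those modules, and record possible appended uridines separately. Anything still lacking a genomic source should be listed as unassigned and kept out of the size distribution.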